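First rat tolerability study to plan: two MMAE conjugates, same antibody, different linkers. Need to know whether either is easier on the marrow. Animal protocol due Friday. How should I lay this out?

I'd run a single intravenous dose comparison with serial blood counts over 21 days, and write in a repeat-dose phase.

1. Include a pilot with two rats per conjugate per dose. For about four drugs per antibody, start at 10 mg/kg and adjust toward a clear but tolerated fall in counts.
2. Plan five main groups: vehicle and each conjugate at two doses, provisionally 5 and 10 mg/kg. Match MMAE doses if loading differs.
3. Use eight Sprague Dawley rats per group, of one sex and about eight weeks old. Take three for marrow histology on day 5 and follow five through recovery. Request 63, including two pilot levels and step 7.
4. Collect about 200 µL into EDTA before dosing and on days 3, 5, 7, 14 and 21 for absolute neutrophils, reticulocytes and platelets. Bleed controls identically, since sampling raises reticulocytes.
5. Save small plasma samples at one hour and days 1, 3 and 7, within institutional blood limits, because faster clearance can look like marrow sparing.
6. Weigh and observe daily, with humane endpoints such as 20% weight loss, marked lethargy or signs of infection.
7. If the conjugates tie or differ in neutrophil protease susceptibility, give vehicle or either conjugate at a tolerated dose on days 1, 8, 15 and 22, five rats each. Take counts on days 8, 22 and 29, then marrow. One dose seems mainly to reflect hydrophobicity and can miss cumulative injury from cleavage.

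Name the neutrophil nadir as your primary endpoint (late counts for step 7), supported by reticulocytes. Write in a dose range up to 20 mg/kg so that an uneventful pilot doesn't force an amendment, but try repeat dosing before escalating.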